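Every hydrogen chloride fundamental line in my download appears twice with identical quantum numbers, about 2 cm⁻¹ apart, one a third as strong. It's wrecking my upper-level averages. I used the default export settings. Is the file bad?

Your file is fine. You are seeing the chlorine-35 and chlorine-37 forms of hydrogen chloride, both included in the export. Listed intensities are weighted by natural abundance, roughly 76% and 24%, and the heavier molecule vibrates slightly more slowly, so its lines are a third as strong and about 2 cm⁻¹ lower.

Split the data by isotopologue before averaging, because each has its own energy levels. In a standard HITRAN file, the first two characters give the molecule number (15), and the third is 1 for chlorine-35 or 2 for chlorine-37. Filter on that field, or download again with only the first selected. An intensity cutoff will not separate them, since it also removes weak lines of the main species.

Then add each line's position to its own listed lower-state energy, and group by isotopologue, upper vibrational level and upper J. As a check, R(0) and P(2) both reach J = 1 and should give the same energy to about 0.001 cm⁻¹ or better. Any much closer repeats that remain are probably hyperfine components, which you can merge by taking the intensity-weighted mean position and summing the intensities.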